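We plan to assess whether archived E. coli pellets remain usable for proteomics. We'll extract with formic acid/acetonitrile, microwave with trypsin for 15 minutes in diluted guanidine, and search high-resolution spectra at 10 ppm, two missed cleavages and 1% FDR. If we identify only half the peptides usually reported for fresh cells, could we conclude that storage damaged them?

Your count includes only candidates meeting a preset description, so it falls whenever real ones don't fit. Immunologists undercount certain lymph node cells this way, by requiring a marker that many barely express.

Here the description is "at most two uncut sites". Peptides exceeding it go unidentified, so you could condemn sound pellets.

Your rapid digest can leave mostly heavily miscleaved peptides, and allowing five missed cleavages typically returns about 2.4 times as many identifications, enough to explain that shortfall. Since the narrow search hides them, plot every fragmented precursor's mass. Allow about 6,000 Da, widen length and charge limits, and test two through five at 1% FDR, continuing until counts flatten. Use that limit to compare archived and fresh pellets prepared identically.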